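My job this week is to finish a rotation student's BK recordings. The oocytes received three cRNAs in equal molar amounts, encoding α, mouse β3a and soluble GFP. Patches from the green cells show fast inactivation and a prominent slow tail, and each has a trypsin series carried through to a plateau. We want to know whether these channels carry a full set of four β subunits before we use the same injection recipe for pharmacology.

The third cRNA encodes GFP, which does not compete for β sites. Had it encoded human β2, an equal dose would have largely masked β3a, and I would need a β3a excess and a fitted correction to the ratio. With one β species, I can use the ordinary analysis. I will normalize steady current to its final plateau and fit f = [1 − exp(−t/τ)]^n against cumulative digestion time. An exponent near four supports full occupancy, in which case I will keep the recipe.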